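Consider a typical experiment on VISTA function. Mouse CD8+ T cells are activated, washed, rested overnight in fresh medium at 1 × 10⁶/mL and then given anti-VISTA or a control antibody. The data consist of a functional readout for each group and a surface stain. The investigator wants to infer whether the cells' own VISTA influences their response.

Reseed at about 3 × 10⁶ live cells/mL or higher. An antibody effect requires surface VISTA, which depends on how the cells were last plated. Activated cells can upregulate it and, kept dense, retain it for at least 72 hours. Sparser cells lose it within 24, mimicking activation-induced downregulation. For N live cells, requiring N/V ≥ 3 × 10⁶/mL gives V ≤ N/(3 × 10⁶) mL. This threshold rests on limited evidence, so stain untreated wells before reseeding and at readout before interpreting a negative result.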